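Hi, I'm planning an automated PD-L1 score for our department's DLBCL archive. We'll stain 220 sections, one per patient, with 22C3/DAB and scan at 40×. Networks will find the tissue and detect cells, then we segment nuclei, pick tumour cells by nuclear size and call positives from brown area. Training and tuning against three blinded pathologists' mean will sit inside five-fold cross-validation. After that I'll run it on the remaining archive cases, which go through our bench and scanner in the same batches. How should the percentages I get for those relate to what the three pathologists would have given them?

The main question is whether your remaining cases differ from those used for calibration. A score based on brown area can shift considerably with another laboratory's staining or scanner, but your slides share the bench, scanner and batches, so that concern does not apply here. Block age or specimen type could matter if the 220 were an unusual selection, but nothing you describe suggests that.

Selecting cells by nuclear size will also admit some PD-L1-positive macrophages and miss some smaller tumour cells. Tuning can absorb the average effect, though it will not cancel in every case, so macrophage-rich tumours may score higher than the pathologists would put them. However, the same errors will occur in your held-out folds and will already be included in the measured disagreement. They would have to be substantially more common in the remaining cases to spoil that estimate, which is unlikely within one archive. With one section per patient and all tuning inside the folds, there is no obvious leakage to flatter it either.

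You should therefore expect the new percentages to track the three pathologists' mean about as closely as your out-of-fold predictions do, with similar bias and scatter. Use the out-of-fold mean difference and limits of agreement as your expected error, since the design alone cannot tell you how small it will be. Agreement with any one pathologist will usually be somewhat looser, and cases near a cutoff will be the likeliest to change category.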